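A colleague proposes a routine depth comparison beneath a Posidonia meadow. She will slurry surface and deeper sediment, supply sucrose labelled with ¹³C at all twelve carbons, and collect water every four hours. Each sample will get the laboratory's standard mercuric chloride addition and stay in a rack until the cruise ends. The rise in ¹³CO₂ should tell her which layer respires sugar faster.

Trusting the poison alone would count anything respired in the rack as sediment activity. Subsamples of this kind sometimes show signs of further metabolism, even at nominally generous doses.

She should verify that every vial is dosed and mixed, and immediately freeze a matching aliquot at −20 °C from time zero onward. Its sucrose content, measured by GC–MS, provides a cross-check already practised, although never benchmarked against poison alone. Each mole lost allows at most twelve moles of inorganic ¹³C above background. She should discard and report vials exceeding that allowance beyond measurement error.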